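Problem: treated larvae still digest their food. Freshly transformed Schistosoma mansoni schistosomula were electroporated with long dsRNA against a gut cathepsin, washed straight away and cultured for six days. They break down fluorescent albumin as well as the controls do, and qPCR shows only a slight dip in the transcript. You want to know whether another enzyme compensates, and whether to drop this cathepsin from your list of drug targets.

Keep the target for now, because it was probably never silenced. At this stage, long dsRNA works mainly by staying in the medium, most likely through ingestion. Pulsing and washing leaves gut transcripts nearly intact, while soaking typically removes over three quarters. Repeat without a pulse, leaving 30 µg/ml dsRNA in Basch Medium 169 with 5% serum for six days. Confirm loss of transcript and enzyme activity against an irrelevant dsRNA before considering compensation. Experience differs between labs, so include your old treatment as a check.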